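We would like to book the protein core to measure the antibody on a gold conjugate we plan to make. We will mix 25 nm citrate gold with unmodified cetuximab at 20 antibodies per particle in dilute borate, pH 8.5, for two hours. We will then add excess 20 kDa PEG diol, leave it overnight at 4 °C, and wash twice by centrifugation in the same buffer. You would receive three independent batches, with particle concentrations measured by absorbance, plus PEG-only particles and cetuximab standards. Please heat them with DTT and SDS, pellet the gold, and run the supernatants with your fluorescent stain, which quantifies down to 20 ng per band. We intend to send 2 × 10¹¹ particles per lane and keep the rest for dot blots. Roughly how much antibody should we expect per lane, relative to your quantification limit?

Twenty antibodies on each of 2 × 10¹¹ particles makes 4 × 10¹² molecules, or about 6.6 picomoles. At roughly 150 kDa, that is 1 µg of cetuximab per lane if everything binds and is recovered. Reduction splits it into about 680 ng of heavy chain and 320 ng of light chain, so the weaker band could reach sixteen times my limit.

I first need to consider whether that much will fit on the gold. A 25 nm sphere has nearly 2,000 square nanometres of surface, leaving about 100 for each antibody. That is close to the footprint of an IgG lying flat and more than it needs upright. Dilute borate at pH 8.5 is also near cetuximab's isoelectric point, which favours adsorption, so I expect half or more to bind.

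The overnight PEG step would worry me if you were using a thiol, which bonds to gold and can displace protein, although results differ between labs on how much adsorbed antibody is lost. PEG diol has only hydroxyl ends and adsorbs weakly. It is unlikely to remove much antibody that has had two hours to form multiple contacts with the surface. Two washes in the same mild buffer should likewise leave the bound layer in place while removing most free antibody. You will lose some particles, but counting the washed material by absorbance accounts for that.

Release from the gold is the step I am least sure about, since some chains may stay attached through their cysteines. However, DTT competes for the surface and separates the chains, while hot SDS unfolds them and keeps them dissolved, so I expect most to come off. Residual PEG could disturb the gel near the light chain, but little should survive washing, and your PEG-only sample will show any background staining. Binding and recovery together would have to fall to about 6 percent before the light chain dropped below my limit.

I would expect roughly 400 to 900 ng of antibody per lane, putting the heavy chain at about 15 to 30 times the limit and the light chain at about 6 to 15 times. That range is approximate, but I am confident you have enough. Go ahead and book with 2 × 10¹¹ particles per lane.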